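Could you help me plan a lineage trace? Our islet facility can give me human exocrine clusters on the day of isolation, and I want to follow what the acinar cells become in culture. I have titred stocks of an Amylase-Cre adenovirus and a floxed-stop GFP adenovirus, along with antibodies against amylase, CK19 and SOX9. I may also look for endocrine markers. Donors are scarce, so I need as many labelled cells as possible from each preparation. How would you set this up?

The most useful thing you can do is give the viruses overnight at 4°C. In a warm incubator, acinar cells rapidly turn duct-like and silence the amylase promoter, so many receive your Cre vector too late to use it. Cold holds them in their differentiated state while still allowing adenoviral transduction. Give it the whole night, since a few cold hours may label fewer cells than a short warm exposure.

1. On arrival, wash the clusters twice in PBS, allowing five minutes for settling. You need not dissociate them.
2. Take them up in cold, serum-free Advanced RPMI with antibiotics.
3. Add each virus at a multiplicity of 100. The stock volume in mL is 100 × cell number ÷ infectious units per mL.
4. Refrigerate overnight. Anywhere from 4 to 8°C will do.
5. Wash off free virus and add medium with 5% fetal bovine serum, about 10 mL per 100 µL of settled cells.
6. Move to 37°C and feed every other day, using non-adherent dishes if you want suspension cultures.
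7. After about five warm days, count GFP-positive cells per nucleus. Hope for a little under a third in directly plated cells, and confirm the yield separately in suspension. Cells examined before rewarming will look negative.

Run reporter alone to detect leakiness, and a constitutive GFP adenovirus to separate failed delivery from promoter silencing. Stain early for acinar specificity, before amylase gives way to CK19 and SOX9. Support for this approach is still thin, so include a warm overnight arm from your first donor.

If you must postpone, keep the tissue cold in medium with serum. A week costs some efficiency, and necrosis sets in beyond ten days. Several cold days also damage contaminating islets and can raise NGN3, so match cold exposure in your endocrine controls. Stay with adenovirus, as lentivirus does not work this way.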